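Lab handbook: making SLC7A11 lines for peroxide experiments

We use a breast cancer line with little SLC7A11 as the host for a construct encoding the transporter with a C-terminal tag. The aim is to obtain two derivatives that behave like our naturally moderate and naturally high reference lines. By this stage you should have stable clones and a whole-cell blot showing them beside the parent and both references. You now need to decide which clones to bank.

1. Keep clones with bands well above each reference. Added SLC7A11 tends to import less cystine per unit of protein, even at moderate expression, probably because it competes with other transporters for SLC3A2 to reach the surface. Matching bands will probably undershoot.
2. Assay the clones, parent and references together without peroxide, which raises uptake. Use 5 µM cystine with 0.04 µCi of [14C]cystine per well of a 12-well plate. Stay within the linear time range and confirm specificity with erastin.
3. Divide background-corrected counts per cell by the parental value. The references' fold uptake sets your targets.
4. Bank and label the clones that meet those targets, however heavy their bands look. This choice matters most.
5. Check that their peroxide responses resemble the references. At 1 mM, roughly fivefold uptake can protect, while nearly tenfold can increase death.
6. Compare uptake per unit of total protein with normalised band intensity to estimate your shortfall. The evidence comes from a few lines with tagged protein, so no fixed correction is justified.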